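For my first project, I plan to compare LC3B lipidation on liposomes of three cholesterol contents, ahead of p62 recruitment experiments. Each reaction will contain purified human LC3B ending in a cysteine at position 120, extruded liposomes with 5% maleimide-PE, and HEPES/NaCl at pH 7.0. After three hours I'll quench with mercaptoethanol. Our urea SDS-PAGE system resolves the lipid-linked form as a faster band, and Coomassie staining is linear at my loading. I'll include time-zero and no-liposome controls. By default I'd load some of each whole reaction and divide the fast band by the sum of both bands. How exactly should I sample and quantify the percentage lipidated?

The quantity I want is the fraction of input LC3B that becomes covalently attached to lipid. A whole-reaction sample contains both forms, and the gel separates them, so the denominator is already in the lane. Floating or pelleting the liposomes first would discard unreacted protein and inflate the percentage. Noncovalent membrane binding will not count as lipidation, because SDS disrupts it.

Could other chemistry mislead me? At pH 7.0, maleimide strongly prefers thiols to amines, and native human LC3B has no cysteine, so I expect one adduct at position 120. Some protein may form disulfide dimers, but ordinary reducing sample buffer returns these to the unlipidated band while leaving the thioether intact. Excess mercaptoethanol consumes the remaining maleimide, preventing further coupling once the liposomes dissolve. My time-zero and no-liposome controls will expose any fast band caused by clipping or present from the start.

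Staining is linear at my loading, and one lipid is unlikely to change the protein's dye binding much. Any small bias should be shared by all three compositions. A within-lane ratio also cancels differences in loading. Cholesterol might change maleimide accessibility or coupling rate, but that belongs to the comparison I am making, and the three-hour yield is what matters for the p62 experiments.

I see little risk in my default, so I'll go ahead with it. I'll mix each quenched reaction, take equal aliquots without separating the liposomes, and run them in reducing sample buffer beside the controls. After subtracting local background from each band's integrated intensity, I'll report percentage lipidated as 100 × fast / (fast + slow).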